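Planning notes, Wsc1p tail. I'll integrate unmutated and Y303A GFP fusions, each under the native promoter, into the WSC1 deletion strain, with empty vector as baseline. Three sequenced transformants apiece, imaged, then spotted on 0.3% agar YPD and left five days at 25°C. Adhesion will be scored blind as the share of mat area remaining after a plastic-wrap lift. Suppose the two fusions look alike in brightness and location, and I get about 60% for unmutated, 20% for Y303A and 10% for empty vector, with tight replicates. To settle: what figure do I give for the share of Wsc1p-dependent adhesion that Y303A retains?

The deletion strain keeps 10% of its mat without any Wsc1p, so that background has to come off both fusion values. The unmutated fusion then adds 50 percentage points, and Y303A adds 10.

I would check whether the GFP really cancels, since your full-rescue reference is a tagged protein and the tag could affect how the tail works. Both fusions carry it, with the same promoter and similar brightness and location, so a proportional loss of activity drops out of the ratio. It would mislead you if GFP selectively worsened the mutation, but the strong rescue by the unmutated fusion gives little reason to suspect that. Even if untagged Wsc1p gave, say, 70%, using it as the reference would only move your figure from 20% to about 17%.

The strains could also differ in total mat area, so the same adherent patch would score higher in a smaller mat. To explain the entire gap over empty vector, Y303A mats would have to cover half the area of the deletion mats. That is unlikely for a partly functional allele and would be obvious in your photographs. Vector and marker effects are already covered by your baseline.

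Report that Y303A retains about 20% of Wsc1p-dependent adhesion, calculated as (20 − 10)/(60 − 10). State that this is adherent mat area relative to the unmutated GFP fusion after subtracting empty vector, and give the three raw percentages alongside it.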